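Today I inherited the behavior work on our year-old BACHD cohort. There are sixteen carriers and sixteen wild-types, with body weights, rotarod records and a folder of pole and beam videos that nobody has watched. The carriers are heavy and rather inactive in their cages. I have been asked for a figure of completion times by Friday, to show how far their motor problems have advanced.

My instinct is that sluggish mice will post long times, but neither cage activity nor the rotarod tells me that. For this line, anywhere from 2 to 12 months, I should expect shorter times, perhaps by one or two standard deviations on the pole. Young N171-82Q mice can be similarly quick despite poor rotarod scores. With six-month-old zQ175 heterozygotes I would predict slower descent, so the model, age and task all matter.

A figure of times alone could therefore make our carriers look like the better athletes. I will score the videos blind, logging slides, falls and foot slips for every trial, and put an error panel next to each time panel. The tests will be two-sided. I will then redo the pole comparison with controlled descents only, noting exclusions per genotype, and again with carriers within two standard deviations of mean wild-type weight, if enough qualify.

Not every laboratory sees this speeding, so our footage has to settle the direction here. If the carriers are both quick and error-prone, and their rotarod records are poor, my caption will describe impaired control.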